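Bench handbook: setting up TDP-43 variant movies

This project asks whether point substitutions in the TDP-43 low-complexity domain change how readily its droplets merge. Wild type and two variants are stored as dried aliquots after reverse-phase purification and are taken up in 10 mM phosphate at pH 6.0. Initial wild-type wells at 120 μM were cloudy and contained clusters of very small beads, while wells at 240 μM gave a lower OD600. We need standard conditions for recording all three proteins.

1. **Begin with wild type at about 40 μM.** Include 20 and 80 μM on either side. For each variant, double upward from the lowest concentration that shows droplets. Extra protein raises the equilibrium amount of dense phase, but it can also halt growth while droplets are tiny, leaving only a narrow, fairly dilute range where they fuse.

2. **Bring every well to the same final pH.** Acid left from purification scales with the powder added, so an unmatched series changes two things at once.

3. **Score movies at a fixed time after adding buffer.** Note diameters and divide mergers by total contacts. Select conditions on those measures. OD600 mixes droplet size with droplet number, so a high reading does not establish fusion, and the low reading at 240 μM does not place that well near saturation.

4. **Dilute concentrated wells that look clear or stuck.** Halve the concentration with matching buffer and observe for several minutes. A stalled well can develop more and larger droplets and become cloudier. Keep going down if they still only stick.

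5. **Use RNA only where the question allows it.** Yeast RNA at 20 ng/μL with 100 μM protein can bring on fusion within minutes while hardly altering turbidity. Treat all three proteins alike, because RNA changes the system being compared.

6. **Check before writing "aggregated" in the notebook.** Record the dilution response and a thioflavin T time course, and keep movies within the lag phase. Droplets can stop merging long before amyloid is detectable.

7. **Rescreen after any change of batch, construct, salt or pH.** These starting amounts rest on limited, qualitative evidence from a single tagged construct. Overly strong helix–helix contacts are a suggested cause of stalling, but this is unproven and pH drift has not been ruled out. Steps 1 to 3 will show whether the pattern holds for our material.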